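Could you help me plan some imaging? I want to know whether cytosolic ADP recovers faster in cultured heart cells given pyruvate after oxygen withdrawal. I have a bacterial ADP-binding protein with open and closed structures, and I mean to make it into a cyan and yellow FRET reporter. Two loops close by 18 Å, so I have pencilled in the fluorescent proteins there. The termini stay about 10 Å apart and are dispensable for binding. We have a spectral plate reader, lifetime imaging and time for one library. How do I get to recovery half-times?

Put the fluorescent proteins on the termini, and spend your library on circular permutants. Two bulky loop insertions can disturb folding or closure, leaving you without a usable reporter. Adjacent termini can work well, probably because FRET senses rotation too. In E = 1/[1 + (r/R0)^6], R0^6 is proportional to the orientation factor κ², so efficiency can change while the separation r stays fixed.

1. Build donor–linker–intact binding protein–linker–acceptor, with exchangeable fluorophore cassettes.
2. Cross all your native and circularly permuted donors and acceptors. Five of each gives 25 pairs. Do not preselect, because useful orientations are hard to predict.
3. Record full spectra at low and high ADP. You can use live bacteria before and after metabolic inhibition, with an established sensor as a control, although ATP will change too.
4. Keep clones whose two peaks reproducibly change in opposite directions, whether FRET rises or falls. Reject intensity changes lacking that signature.
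5. Vary each linker independently over three, five and seven residues. Give rigid polyproline linkers lower priority.
6. Confirm reversible FRET by donor lifetime, using E = 1 − τ(sensor)/τ(donor alone). The shift may be only a few tenths of a nanosecond.
7. Titrate purified sensor with ADP, ATP and mixtures. Fusion can alter selectivity, and the millimolar ATP in cytosol could abolish the ADP response.
8. Recalibrate in the heart cells' cytosol, since affinity and signal size can change with location.

If the sensor still reports ADP at cellular ATP levels and responds faster than the cells recover, convert the ratios to concentrations and find when each trace returns halfway to baseline. Otherwise, you cannot call these ADP recovery times.

The evidence favouring termini is narrow, and your screen will show whether it holds for this protein. If no pair responds, try exposed loops away from the pocket.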